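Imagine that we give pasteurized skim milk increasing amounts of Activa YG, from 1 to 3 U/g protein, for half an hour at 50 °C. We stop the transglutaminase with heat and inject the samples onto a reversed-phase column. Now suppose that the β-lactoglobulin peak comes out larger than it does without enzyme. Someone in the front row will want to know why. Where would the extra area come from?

It cannot be new whey protein, because the enzyme makes none. In this milk, the preparation actually depletes whey monomers, and their gel bands weaken with dose even though the peaks can swell. Cross-linked proteins probably elute at the same position, but that is unproven, and other ingredients in the preparation might be responsible. Either way, the area cannot tell us how much survives. So we run non-reducing SDS-PAGE, with treated milk next to identically heated enzyme-free milk, and we say "preserved" only if the bands hold up.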